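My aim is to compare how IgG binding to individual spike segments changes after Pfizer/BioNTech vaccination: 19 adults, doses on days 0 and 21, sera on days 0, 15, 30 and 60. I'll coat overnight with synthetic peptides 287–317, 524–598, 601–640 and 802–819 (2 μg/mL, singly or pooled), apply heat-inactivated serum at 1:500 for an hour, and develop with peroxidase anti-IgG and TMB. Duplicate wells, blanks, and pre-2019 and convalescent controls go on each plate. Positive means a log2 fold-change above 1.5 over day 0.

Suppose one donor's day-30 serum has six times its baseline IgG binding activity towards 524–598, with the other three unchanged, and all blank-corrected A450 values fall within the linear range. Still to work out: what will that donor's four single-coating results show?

The IgG has to survive heating, bind the coated peptide and remain through washing. Ordinary heat inactivation largely preserves it, and proportional losses shared by both sera cancel. Some peptide may wash away or adsorb with its epitope hidden, particularly the short 802–819, but that also affects both dates equally. Antibodies needing folded spike are discarded in the wash, which limits conclusions about neutralisation but doesn't affect the peptide binding you've specified.

At readout, IgG stuck to plastic or blocker also produces colour, which a reagent blank won't remove. This would have to make up roughly 63% of the corrected baseline signal to pull a sixfold rise below your 2.83-fold cutoff. That could matter for a barely detectable baseline, but with 1:500 serum and readings in the linear range, modest compression is more likely. Serum on blocked, uncoated wells would measure it.

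Expect 524–598 to be positive, with about six times its day-0 corrected A450 and a log2 fold-change near 2.6, or somewhat less with background. The peptides don't overlap and are in separate wells, so 287–317, 601–640 and 802–819 should each give a log2 fold-change near zero and score negative.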